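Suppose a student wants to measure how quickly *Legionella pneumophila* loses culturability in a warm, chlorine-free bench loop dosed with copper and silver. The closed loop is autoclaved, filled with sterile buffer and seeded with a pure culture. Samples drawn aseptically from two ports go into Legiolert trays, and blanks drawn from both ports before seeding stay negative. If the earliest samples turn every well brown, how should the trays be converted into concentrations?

Count the wells and use the manufacturer's most probable number (MPN) table.

In warm, low-chlorine plumbing with its own microbial community, that would be premature. False positives can saturate trays from one port while another gives true positives, so wells from each location need confirmation by *L. pneumophila* qPCR. This loop, however, holds one known organism in sterile buffer, and its blanks are clean. Its positive wells can be taken at face value.

After the prescribed incubation, compare each tray with the negative control and mark every well that is brown or turbid. Count large and small wells separately, look up the pair of counts, and scale to the volume of original sample in the tray:

MPN per mL = table MPN ÷ mL of original sample tested.

A completely positive tray has exceeded the counting range and supplies only a lower bound. Prepare tenfold dilutions in sterile buffer for the early time points, and keep a blank in every batch. Report the MPN from trays containing both positive and negative wells, without further confirmation.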